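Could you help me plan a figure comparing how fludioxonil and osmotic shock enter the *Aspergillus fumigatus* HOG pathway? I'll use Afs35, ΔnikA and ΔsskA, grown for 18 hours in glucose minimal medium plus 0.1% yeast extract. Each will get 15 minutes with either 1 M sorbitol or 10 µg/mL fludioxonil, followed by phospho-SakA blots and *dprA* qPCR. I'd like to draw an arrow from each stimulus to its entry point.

Your fludioxonil arrow needs more than one concentration behind it. In mycelium like yours, 10 µg/mL partly induces SakA targets even in ΔnikA, whereas 0.1 and 1 µg/mL induce them in wild type and leave that mutant silent. The strong dose alone could lead you to draw the drug entering below NikA.

1. Before comparing stimuli, treat wild type and ΔnikA with vehicle and with 0.1, 1 and 10 µg/mL. Measure *dprA* at 15 minutes and at later times, so that you don't mistake a delay for a failure.

2. Should you need a different range, begin near 1, 10 and 100 times the dose that inhibits wild-type growth by 90%, roughly 0.1 µg/mL on agar. Those multiples aren't a proven rule, and broth may behave differently.

3. Run the full comparison with blots and transcripts, giving sorbitol its own mock treatment. Refer every strain to its own control and to untreated wild type. ΔnikA starts with extra phospho-SakA, which could obscure small increases, although its resting transcripts are normal.

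4. Include a few sorbitol strengths too. I can't tell you that osmotic shock has a similar dose effect, but this will let you check.

5. Keep ΔsskA in the high-dose comparison. With NikA present, that transcript response needs SskA and SakA. Excess drug might reach another input at or above SskA, or NikA might simply make one response quicker or more sensitive. The cause is unresolved, so don't draw a second sensor as fact.

6. Assess growth separately. ΔsskA is as fludioxonil-sensitive as wild type, so plates won't map this signal for you.

A mutant that never responds while wild type does would justify your original dose. One that matches wild type all the way down to no response would show that NikA is dispensable. With the expected top-dose-only response, base the NikA arrow on lower doses that activate wild type, and show 10 µg/mL in its own panel.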